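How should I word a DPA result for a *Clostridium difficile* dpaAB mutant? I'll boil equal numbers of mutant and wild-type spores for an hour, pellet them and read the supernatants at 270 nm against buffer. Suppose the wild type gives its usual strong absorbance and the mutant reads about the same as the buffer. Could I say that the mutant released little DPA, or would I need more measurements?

Yes, you could say that from those readings.

The time to distrust this assay is when a *C. difficile* mutant reads high. Spores lacking dpaAB or spoVAC have almost no DPA, but their supernatants can carry something else that absorbs at 270 nm, even without boiling. A high boiled value therefore can't establish that DPA is present. That claim needs an unboiled aliquot from the same preparation and confirmation by terbium fluorescence.

In your scenario, though, the boiled mutant sits at the buffer blank. Background can only add absorbance, so it cannot conceal released DPA by pulling a reading down. Whatever DPA and background are in that supernatant, together they amount to almost nothing. Your strong wild-type reading supplies the other thing you need, since it shows that the boiling and the measurement worked.

Go ahead with the ordinary comparison against buffer. Show the blank, the wild type and the mutant together, and write that the mutant spores released little DPA on boiling.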